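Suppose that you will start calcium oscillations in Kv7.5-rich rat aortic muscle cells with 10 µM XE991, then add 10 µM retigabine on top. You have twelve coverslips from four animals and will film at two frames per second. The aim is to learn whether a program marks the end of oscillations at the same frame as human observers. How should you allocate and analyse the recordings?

Model answer: An activator is being applied over an inhibitor, and inhibitors often spare enough activity for an activator to amplify. Here, XE991 may block only about 40% of Kv7.5 current, so retigabine could stop the oscillations through Kv7 while appearing to act elsewhere. Reports are mixed, and anyone naming the target should first check the depth of block.

That error, though, requires a claim about mechanism. This project compares two readings of the same film, and their agreement doesn't depend on which channel ended the activity. The doses can stay, and no current recordings are needed.

Tune the program on three coverslips from one animal, then freeze its settings. Have blinded observers score the other nine. Report timing differences, missed endings and false endings for each animal.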